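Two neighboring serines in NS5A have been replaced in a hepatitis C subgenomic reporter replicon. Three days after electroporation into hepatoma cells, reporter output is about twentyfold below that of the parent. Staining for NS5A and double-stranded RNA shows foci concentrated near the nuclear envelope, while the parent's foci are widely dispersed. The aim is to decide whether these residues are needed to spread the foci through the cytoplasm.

The usual test removes replication through plasmid expression, but that can itself change localization, so either outcome needs checking in replicating cells. Staining reflects both the mutation and the replication level. Isolating the mutation therefore requires holding that level equal. Alongside mutant and parent, image two unrelated replicon mutants matched to yours for viral protein and for day-three luciferase divided by its four-hour value. Compare focus-to-nucleus distances per cell. If only yours shifts, low replication alone is insufficient, whereas a shared shift leaves specificity unproven. Findings differ between laboratories, so confirm yours in independent experiments.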